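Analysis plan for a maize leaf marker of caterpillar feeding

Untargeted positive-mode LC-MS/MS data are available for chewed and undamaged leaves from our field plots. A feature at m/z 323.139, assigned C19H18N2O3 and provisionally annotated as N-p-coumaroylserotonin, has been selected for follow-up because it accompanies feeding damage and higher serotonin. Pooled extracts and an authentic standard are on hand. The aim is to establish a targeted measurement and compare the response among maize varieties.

**Assignment.** Transitions will be derived from the chewed-leaf spectrum, because tuning on the standard presupposes an identity that the formula cannot establish. The deciding step is to locate the acyl ion and calculate the amine mass by subtraction from 323.139. The pair 147.044 and 176.095 will be read as coumaroyl with serotonin, 163.039 and 160.100 as caffeoyl with tryptamine, and 131.049 and 192.090 as cinnamoyl with oxygenated serotonin or an isomer.

**Rationale.** Correlation with serotonin and general spectral likeness will not count as identification. Both can accompany the wrong name in beer from Fusarium culmorum-infected barley malt, where this feature yields 131.050 rather than 147.044 and therefore holds its extra oxygen in the amine. Support for that case is narrow, and maize may contain the genuine coumaroyl compound, so it requires its own determination.

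**Acquisition.** The observed acyl ion will serve as the quantifier. Candidate qualifiers will come from the leaf spectrum and will include 103.05 and 77.04 if the group is cinnamoyl. Collision energies will be optimized on the chewed-leaf pool. The 323.1 → 147.04 transition will remain active during development in every case.

**Related compounds.** The untargeted files will be searched for amides sharing the acyl fragment. A cinnamoyl assignment will prompt a search for 307.144 with an amine ion at 177.103, tentatively cinnamoylserotonin.

**Verification.** The pool will be analyzed before and after spiking with the standard. The annotation will be rejected if the spike forms its own peak with a different acyl ion, and retained if retention and fragments agree. Transitions will be accepted only if they coelute with the discovery feature and are elevated over undamaged leaves.

**Reporting.** Varieties will be compared by concentration if the standard matches and by relative response otherwise. Any unmatched compound will be labeled putative, with no claim about oxygen positions within its amine.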